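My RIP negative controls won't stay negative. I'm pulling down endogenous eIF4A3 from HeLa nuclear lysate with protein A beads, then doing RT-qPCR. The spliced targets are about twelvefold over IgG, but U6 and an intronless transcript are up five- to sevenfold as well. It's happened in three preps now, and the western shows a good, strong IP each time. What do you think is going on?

My best bet is that you're pulling down large RNP assemblies, with unrelated RNA coming along. IgG misses this background because it never captures those particles, and a strong western says nothing about RNA specificity. Your targets are really only about twofold above the negatives. U6 is also a poor negative here, since eIF4A3 associates with spliceosomes, so the intronless transcript is the more telling result.

I'd split one lysate and compare your current wash with five washes at 300 and 500 mM NaCl, each with 0.5% NP-40. Clear it first at 16,000 g for 15 minutes, preclear on beads and limit binding to two hours. Assembled EJCs tolerate salt well, so the targets should hold while the negatives drop. Move the beads to a fresh tube for the last wash.

Give another portion 1% Empigen BB during binding and all washes. In splicing extracts, this detergent strips loosely associated eIF4A3 from spliceosomes while EJCs stay clamped on RNA without crosslinking, so it may lower U6 in particular. Your lysate and antibody may behave differently, so check that eIF4A3 and the spliced targets still come down.

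Next is free eIF4A3 binding RNA after lysis, which is reduced by keeping the lysate cold and dilute, without added ATP. Run a no-RT control too, because both negatives can amplify from genomic DNA, and use DNase if it comes up.

Compare percent input and the ratio of target to several intronless RNAs, since near-empty IgG samples make fold changes unreliable. If the background persists, digest lightly with RNase and assay short amplicons covering the site 24 nucleotides upstream of a junction, or confirm with a Y14 IP.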